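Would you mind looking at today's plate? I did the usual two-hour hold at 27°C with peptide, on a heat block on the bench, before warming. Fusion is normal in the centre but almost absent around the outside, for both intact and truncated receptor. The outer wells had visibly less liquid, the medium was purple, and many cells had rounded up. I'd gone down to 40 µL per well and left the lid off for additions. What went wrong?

Your outer wells dried down, and the medium went alkaline. With only 40 µL on a heat block and the lid off, evaporation concentrates the salts, fastest at the edges. The purple colour means the bicarbonate medium also lost its CO2 on the bench, probably taking the pH above 8. Together, those explain the rounded cells and lost fusion. Since both receptors failed at the edge and worked in the centre, there's no reason to suspect the peptide or constructs.

Next time, do the hold in medium made for room air, either CO2-independent medium or a bicarbonate-free one with 20 to 25 mM HEPES at pH 7.4. Adding HEPES to ordinary medium helps, but it will still drift. If you then warm in a CO2 incubator, use a medium that suits it or exchange into your normal one, keeping the peptide concentration constant.

Go back to 80 to 100 µL, assuming a 96-well plate, fill the perimeter with 200 µL of PBS, and use only the inner 60 wells. Keep the lid on between additions, which a multichannel and a premade dilution plate will make much quicker. If you dropped the volume to save peptide, half-area plates give you a normal liquid depth at 40 to 50 µL. Seal the plate during the hold, or put it in a closed box with wet towels in a 27°C incubator.

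Before spending more peptide, run intact receptor alone in a few edge and centre wells under the new conditions, and check colour, volume and cell shape after the hold. If those look fine but the edges still lag, measure the liquid temperature across the block, since a plate's skirt can prevent even contact. A shallow water bath fixes that.

I'd discard today's outer wells and treat the centre as provisional, because those wells probably had some pH drift and peptide concentration too. Repeat the plate before using it for any quantitative comparison.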